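A volunteer keeps pressing the button that used to pay. My reading says that learning tasks score this as exploration, since it is now the lower-valued choice. Stronger habit therefore looks like greater curiosity, even when curiosity is unchanged.

I also read about tagging protein chains as they leave ribosomes. Poor tagging supposedly means a compact, hidden chain, but each construct has its own maximum, perhaps owing to outside shielding. In both cases, a standing peculiarity of the subject enters the score.

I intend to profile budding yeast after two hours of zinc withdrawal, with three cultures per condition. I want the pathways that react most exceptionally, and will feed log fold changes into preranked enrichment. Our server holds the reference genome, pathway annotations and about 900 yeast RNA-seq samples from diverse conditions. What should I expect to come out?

My genes have standing peculiarities too, and whatever routinely raises a score can fake a special effect. A gene's usual variability is like the volunteer's habit or the construct's maximum. I suspect that general stress pathways will be promoted, and steady housekeeping pathways wrongly dismissed.

In bacteria, fold changes do partly reflect this plasticity. For yeast I must check. I'll take each gene's spread in log expression across those samples, corrected for expression level, and calculate its Spearman correlation with absolute log fold change. If that is positive, I'll regress plasticity out on log axes, fitting significant increases and decreases separately, then compare enrichment before and after and test any newcomers independently.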